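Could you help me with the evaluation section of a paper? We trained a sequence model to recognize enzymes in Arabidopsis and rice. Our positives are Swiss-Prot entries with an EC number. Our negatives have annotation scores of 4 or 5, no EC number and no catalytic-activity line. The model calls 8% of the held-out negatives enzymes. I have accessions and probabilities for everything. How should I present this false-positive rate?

First grade every negative by its other annotations, with the predictions hidden. A high score means that an entry is extensively annotated, but catalysis may still appear only in fields you never filtered.

Pull current names, families, EC numbers, reactions, catalytic Gene Ontology (GO) terms, qualifiers and cautions. Screen for inhibitors, pseudoenzymes and noncatalytic subunits before believing a name, so that a pectinesterase inhibitor is not counted as an esterase. Then assign these grades:

- An enzyme has an explicit EC, reaction or catalytic GO annotation.
- A likely enzyme has only name, family or tentative evidence.
- A nonenzyme has a recognized noncatalytic role and no catalytic evidence.
- An uncertain protein has insufficient or conflicting evidence.

Read samples to refine your rules, then tabulate each held-out grade's size, mean probability and fraction flagged. Calls enriched in the enzyme grades suggest that wrong labels contribute, while calls on supported nonenzymes are probably real mistakes.

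Present the 8% as positive calls among proteins lacking enzyme annotation. Beside it, give the rate for supported nonenzymes, both with and without the uncertain group, because the supported cases may be easier.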